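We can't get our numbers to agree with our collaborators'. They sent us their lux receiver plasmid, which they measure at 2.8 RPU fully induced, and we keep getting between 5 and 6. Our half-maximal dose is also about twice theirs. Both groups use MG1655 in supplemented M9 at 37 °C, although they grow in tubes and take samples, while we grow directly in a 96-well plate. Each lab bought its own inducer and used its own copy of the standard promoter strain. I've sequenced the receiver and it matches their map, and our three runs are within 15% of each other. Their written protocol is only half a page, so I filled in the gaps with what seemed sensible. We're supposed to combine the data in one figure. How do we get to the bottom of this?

My best bet is the reference strain, since a standard half as bright doubles your RPU. Compare its promoter, RBS, reporter and backbone with theirs. If yours is J23101 and has both LuxR and AHL, it may be repressed, which inflates RPU and, with dose by dose normalisation, can raise the half-maximal dose too. In that case, recalculate using only the reference without AHL.

A uniformly dimmer standard cannot shift the half-maximal dose, so also check that you both bought the same AHL. Racemic 3-oxo-C6-HSL has about half the activity of the pure L form, and old stocks hydrolyse.

Get their reference strain and inducer, then run one plate with both references and full curves using both inducers. Run tubes alongside, since aeration is the next suspect. Call them first to agree on induction time, sampling OD, instrument type and autofluorescence subtraction.

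If the gap survives, analyse each other's raw data. Then repeat with shared materials and one protocol, or plot each lab's curve separately in the figure, without rescaling.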